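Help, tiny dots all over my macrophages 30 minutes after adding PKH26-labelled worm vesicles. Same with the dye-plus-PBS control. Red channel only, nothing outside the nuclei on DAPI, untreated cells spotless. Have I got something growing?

Almost certainly not. Those look like PKH26 aggregates, given that they appear with dye alone and lack DAPI staining. The dye clumps in salt solutions, and macrophages readily take up the particles. Your cultures should be fine, but this run can't demonstrate vesicle uptake.

Next time, use about 1 to 2 µM dye freshly diluted in Diluent C, stain for five minutes and quench with 1% BSA. Separate the vesicles on an iodixanol or sucrose gradient, because pelleting, spin filters and size exclusion can all retain aggregates. Process the dye-only control identically and check that it's nearly blank at the same imaging settings.

If dots persist or you lose too much material, switch to CFSE or a fluorescent NHS ester, removing free dye by size exclusion.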